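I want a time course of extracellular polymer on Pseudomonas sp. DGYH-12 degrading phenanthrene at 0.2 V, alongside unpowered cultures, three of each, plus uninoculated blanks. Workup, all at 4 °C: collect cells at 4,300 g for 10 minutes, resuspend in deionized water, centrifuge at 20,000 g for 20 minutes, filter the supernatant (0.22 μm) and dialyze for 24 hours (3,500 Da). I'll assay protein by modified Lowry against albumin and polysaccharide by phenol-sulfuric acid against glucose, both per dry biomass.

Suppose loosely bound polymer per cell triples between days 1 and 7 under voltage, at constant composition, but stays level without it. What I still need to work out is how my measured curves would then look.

Under 0.2 V, both protein and polysaccharide per gram of dry biomass should rise to roughly three times their day 1 values by day 7. The unpowered curves should stay about level, and the uninoculated blanks should sit near zero. The protein-to-polysaccharide ratio should remain steady, so the two powered curves will nearly overlap when each is divided by its starting value.

The workup samples the fraction that is changing. The first spin collects cells with their attached polymer and discards the medium. Resuspension and the harder spin release loosely bound material, filtration removes remaining cells, and dialysis removes salts and small metabolites, including phenolic products of phenanthrene that could react in the Lowry assay. Dividing by biomass accounts for differences in growth. If polymer becomes an appreciable part of the weighed mass, the rise will be somewhat under threefold.

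Could the water or the 20,000 g spin burst enough cells to pass off cytoplasm as polymer? It would take substantial lysis to swamp the signal, or lysis that increased only under voltage to mimic the trend. Pseudomonas has a peptidoglycan wall that withstands a brief transfer into cold water, and this centrifugal force pellets bacteria essentially intact. There is no heat, alkali, EDTA or sonication to break down the envelope, and 0.2 V across a culture is orders of magnitude too weak for electroporation. Any slight leakage should add a small background to both groups, too little to hide a tripling.

Albumin and glucose standards give equivalent amounts rather than true masses, but with constant composition each assay's response factor stays the same and cancels in the fold change. I'll plot blank-corrected milligrams per gram against day, with the spread of the three cultures, expecting two rising curves under voltage and two flat ones without it.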